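Adding an inhibitor to cultured blood stem cells is meant to reveal whether they need its target. Yet drugs that dampen interferon signalling can curb mouse stem cell expansion in a synthetic-polymer medium and seem inert in one containing albumin. Inflammatory cytokines possibly replace the signal, though albumin might simply bind the drug.

Microscopists meet something similar with lamins, which form a mesh lining the nucleus. A mutant that assembles poorly can still sit at the nuclear rim, because a lipid anchor holds it there. In each case, a normal appearance may rest on a backup.

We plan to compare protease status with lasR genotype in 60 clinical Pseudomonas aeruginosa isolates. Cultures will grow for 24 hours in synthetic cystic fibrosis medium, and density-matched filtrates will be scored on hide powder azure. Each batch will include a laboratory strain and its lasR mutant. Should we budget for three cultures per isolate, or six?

That depends on whether the measurement can see the defect. It pools the work of several enzymes, and if some maintain the total when others vanish, replication only makes the misleading answer more precise.

Digested hide corresponds to the bright nuclear rim, and proteases outside LasR control may be the anchor, though that is untested. What is known is that hide can miss lasR mutants in clinical backgrounds while correctly separating a laboratory pair. Deficient isolates would be called intact, weakening the apparent link with genotype. And unlike an anchor, an unidentified backup cannot be snipped off, so the readout must change.

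Start with three cultures, and spend the savings on casein and elastin assays, where lasR loss typically removes about two-thirds of the activity or more. Apply 30 µL of filtrate to a 6 mm disk on milk agar for 16 hours at 37°C, and run Elastin-Congo Red alongside. Calibrate both with wild-type dilutions. Call isolates intact when both activities remain and reduced when both are low, reserving extra replicates for borderline or split results.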